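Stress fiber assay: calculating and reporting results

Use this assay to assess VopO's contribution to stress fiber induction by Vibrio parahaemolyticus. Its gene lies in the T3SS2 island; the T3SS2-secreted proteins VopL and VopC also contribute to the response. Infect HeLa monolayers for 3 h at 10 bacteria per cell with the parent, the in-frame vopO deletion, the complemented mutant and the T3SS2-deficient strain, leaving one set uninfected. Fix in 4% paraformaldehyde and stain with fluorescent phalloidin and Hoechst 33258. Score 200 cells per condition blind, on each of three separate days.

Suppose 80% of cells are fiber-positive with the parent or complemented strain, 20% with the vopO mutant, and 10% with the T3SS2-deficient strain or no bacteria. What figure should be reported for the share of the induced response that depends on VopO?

Subtract the background first. The parent induces 80 − 10 = 70 percentage points of response, and the mutant retains 20 − 10 = 10, so 60 points are lost. Complementation restores the response, tying that loss to vopO.

Could the deletion impair export of VopL and VopC? That would change how VopO acts, but the lost response would still depend on it, so the figure stands. Dependence need not mean direct action in the host cell or exclude contributions from other proteins.

Calculate (parent − mutant)/(parent − uninfected) for each day, and give the mean and spread. Here, report that **about 86% (60/70) of the induced response depends on VopO**.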